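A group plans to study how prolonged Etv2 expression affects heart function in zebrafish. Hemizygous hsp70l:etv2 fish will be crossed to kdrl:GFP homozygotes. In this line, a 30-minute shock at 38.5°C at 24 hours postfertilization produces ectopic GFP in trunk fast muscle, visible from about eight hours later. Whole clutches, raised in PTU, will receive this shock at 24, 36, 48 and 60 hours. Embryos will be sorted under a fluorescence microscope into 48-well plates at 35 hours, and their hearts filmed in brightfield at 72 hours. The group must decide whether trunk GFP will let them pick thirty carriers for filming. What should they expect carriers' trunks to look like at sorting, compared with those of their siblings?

The cross gives every embryo one copy of kdrl:GFP, and about half should also inherit hsp70l:etv2. All of them will therefore have green vessels, and sorting depends on seeing additional GFP in muscle.

Although the protocol has four shocks, the embryos will have received only the first when they are sorted at 35 hours. That is the same treatment, at the same age, that produces ectopic GFP in this line from about 32 hours. The natural expectation is that carriers will be recognizable, with roughly three hours to spare.

If the group nevertheless found no difference, what would explain it? Repeated induction might damage muscle, and older fibers might stop responding to Etv2, but neither can affect a sort that precedes the second shock. The likeliest remaining explanation would be that the signal was still too faint. Yet the eight-hour onset already includes any delay from the shock and the time GFP needs to mature. GFP is also stable enough that it should not disappear three hours later, even if the Etv2 pulse has ended. Some carriers may be dimmer than others, but a general failure seems unlikely.

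Heat alone should not switch on an endothelial reporter in the siblings' muscle, and PTU should make the trunk easier to see. Normal vessels are unlikely to cause much confusion either, because the intersegmental vessels form thin, regularly spaced lines running dorsally between somites, whereas fast fibers are elongated cells running obliquely along the body within each somite.

I would expect carriers to show green muscle fibers, possibly in patches, on top of the vascular signal, while their siblings show only the axial and intersegmental vessels against dark muscle. The group should use trunk GFP as planned and finish sorting before the 36-hour shock. Starting with about a hundred healthy embryos should give around fifty carriers, enough to plate thirty clear positives and some spares against losses before filming. I am quite confident in this, because up to the moment of sorting they are simply repeating conditions that already work in their line.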